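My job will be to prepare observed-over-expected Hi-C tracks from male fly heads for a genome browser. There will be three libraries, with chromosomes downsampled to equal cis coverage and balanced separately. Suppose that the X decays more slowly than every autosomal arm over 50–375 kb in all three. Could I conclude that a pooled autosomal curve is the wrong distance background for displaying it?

Lower read depth on the X won't explain such a result, since coverage will be equal.

I do notice that one chromosome lacks the partner that the rest have, and removing a partner can change the shape of what stays. An unpaired fly chromosome is predicted to make relatively more distant contacts, probably through added flexibility. If I were attributing the slope to dosage compensation, I would need to separate out that effect.

But my question is only whether the autosomal curve describes the X. Lost pairing may well contribute, and so may activity. Under any mixture of the two, dividing by the autosomal curve would leave a distance trend in a track meant to have none.

So yes, the conclusion would hold without simulations. I'll calculate each chromosome's expected signal from its own contacts and divide by that, as usual.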